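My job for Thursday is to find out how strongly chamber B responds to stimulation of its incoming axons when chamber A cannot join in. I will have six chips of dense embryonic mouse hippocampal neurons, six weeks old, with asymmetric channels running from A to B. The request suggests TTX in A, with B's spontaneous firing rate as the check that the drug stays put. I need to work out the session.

I need A's network to stop responding while its axons remain able to fire. TTX is a poor fit for that. Applied upstream, it takes away about 90% of downstream responses, even with opposing flow, probably by reaching the axons inside the channels. The suggested check would miss this, because B's spontaneous rate stays normal. I could end up calling a good connection weak.

CPP and CNQX block glutamate receptors and leave axons excitable. With them, I expect A's responses to disappear and B's evoked spiking to stay about where it started. I shouldn't oversell the contrast, since the TTX expectation comes from older cultures and from counting network responses instead of spikes. Still, my chips are the right type and age for the antagonists.

Here is my order of work:

1. I'll record spontaneous activity, then deliver 200 biphasic channel pulses, one every 3 seconds, at ±800 mV with 260 µs phases.
2. I'll do a sham medium change and repeat both recordings. Whenever I handle a chip, the next 20 minutes get excluded.
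3. I'll add CPP plus CNQX to A, reaching 50 µM in the chamber.
4. I'll keep B's fluid about 2 mm above A's, or roughly 17 Pa, without assuming that the channels stay free of drug.
5. I'll repeat the pulses and count spikes in both chambers at 10–300 ms. I'll look over A for intrinsic or directly evoked spikes, which these drugs spare.

I won't be surprised by B's large responses peaking some 20 ms early, or by slightly weaker large bursts at intervals about 30% shorter. Blockade, handling or time could account for those. I'll describe the result as a network response, because a monosynaptic claim would need early, time-locked spikes that vanish with receptor blockade in B.

I'm changing the request to CPP plus CNQX and preparing aliquots for all six chips.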